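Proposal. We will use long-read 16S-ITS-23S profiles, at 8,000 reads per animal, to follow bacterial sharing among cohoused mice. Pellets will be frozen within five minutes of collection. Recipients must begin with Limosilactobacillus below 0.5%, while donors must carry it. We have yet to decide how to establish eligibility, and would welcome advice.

Review. Bacterial growth during storage is the obvious concern, but prompt freezing deals with it.

Eligibility, however, requires showing that one member of a mixture is scarce. Any process that loses members selectively can manufacture scarcity. Short-read genome assemblies, for instance, lose transfer RNA genes lying in long repeats, however deep the sequencing. If you chose recipients from the planned profiles, mice already carrying the genus could qualify, and later detection might be mistaken for transfer.

Long-read 16S-ITS-23S profiling can give zero reads for a genus at roughly 10% or more, for reasons still unknown. Neither 8,000 reads nor positive donors would establish your threshold. Since other groups' results are mixed, check a mock community containing mouse strains. Decide eligibility by targeted and total bacterial qPCR on the same DNA, with positives and blanks, and validate a detection limit below 0.5% of 16S copies. Use the long reads to track the variants that they do detect.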